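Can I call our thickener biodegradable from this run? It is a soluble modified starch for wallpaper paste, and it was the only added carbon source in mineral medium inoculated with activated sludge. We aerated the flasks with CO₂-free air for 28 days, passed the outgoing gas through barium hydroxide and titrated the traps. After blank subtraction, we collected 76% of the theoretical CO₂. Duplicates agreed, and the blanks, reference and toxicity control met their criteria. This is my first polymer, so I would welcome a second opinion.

Yes, your result supports substantial biodegradation under those conditions, and you can calculate it in the ordinary way.

Polymer results become doubtful when they rest on the disappearance of dissolved organic carbon. Fragments formed during incubation can cling to sludge or flask walls and be counted as degraded, even when an early adsorption check looked fine. Someone with only that kind of data should measure oxygen uptake alongside dissolved carbon before making a claim.

Your number comes from trapped CO₂. A fragment stuck to a floc sends no carbon to the traps, so sorption cannot have inflated it. You have already measured mineralization and need no second experiment for that purpose.

Use 100 × (test CO₂ − blank CO₂)/theoretical CO₂, where theoretical CO₂ is the mass of carbon dosed multiplied by 44/12. Your 76% exceeds the usual 60% level. A shortfall from 100% is expected because some carbon becomes biomass.

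Report the curve, inoculum concentration and controls. Just avoid saying that every constituent degrades, since a total CO₂ figure cannot establish that.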